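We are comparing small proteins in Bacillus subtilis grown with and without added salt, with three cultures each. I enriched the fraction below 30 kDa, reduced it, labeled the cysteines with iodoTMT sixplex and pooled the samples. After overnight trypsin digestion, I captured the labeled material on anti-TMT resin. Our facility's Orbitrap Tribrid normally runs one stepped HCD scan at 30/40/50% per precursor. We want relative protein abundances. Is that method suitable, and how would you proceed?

Yes, use the facility's usual method. Stepped HCD runs into trouble when iodoTMT-labeled proteins enter the instrument intact. Those large ions need much more energy for reporter release than for sequencing, which justifies separate scans with CID at 25% and HCD at 80%. You digested with trypsin, so your precursors are peptides. They generally yield both sequence fragments and reporters in one stepped scan, and a second scan would mostly cost you time.

1. Dry and desalt the resin eluate, then dissolve it in your normal loading solvent.
2. Separate the peptides on a standard C18 gradient with data-dependent acquisition and dynamic exclusion.
3. Collect one MS2 scan per precursor at 30/40/50% normalized energy. Detect fragments in the Orbitrap, starting the scan low enough to include the reporters at m/z 126–131. Keep the facility's narrow peptide isolation window to limit co-isolation.
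4. Search against the B. subtilis proteome with tryptic specificity, specifying iodoTMT on cysteine and allowing methionine oxidation. Filter peptides and proteins to a 1% false discovery rate.
5. Extract reporter intensities and apply the isotope impurity corrections supplied with your reagent lot. Keep labeled cysteine-containing peptides, and discard spectra with weak signal or heavy interference.
6. Normalize the channels for loading, provided you labeled equal protein amounts and expect most proteins to stay unchanged. Combine unique peptides into protein values.
7. Compare log intensities between the three salted and three control cultures, correcting for multiple testing. Flag proteins supported by a single peptide, which will be common because small proteins have few cysteines.

Inspect reporter signal and replicate agreement after the first injection, as you would for any labeled digest. Co-isolation can still pull ratios toward one, so large changes may be understated. If the routine checks look good, continue with the same settings.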